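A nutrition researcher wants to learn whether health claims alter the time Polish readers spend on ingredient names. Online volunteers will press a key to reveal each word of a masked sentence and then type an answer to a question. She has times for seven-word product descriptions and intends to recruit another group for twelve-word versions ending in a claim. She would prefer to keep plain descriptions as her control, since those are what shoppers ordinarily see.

**1. Most people would start by subtracting the old mean from the new. What could go wrong?**

In the Czech version of this online task, groups reading lengthened sentences spend roughly a quarter less time on the unchanged words. Should Polish behave similarly, she would credit health claims with a speedup unrelated to their meaning.

**2. What should she do beforehand?**

Padding would sacrifice her preferred control, so she should pilot length alone. She randomizes concurrent readers to short or neutrally extended descriptions, with identical trial counts, fillers and question types. She analyzes shared words, omitting those that end either version or follow an insertion, and leaves each reader's overall speed unsubtracted. She fits log(time) ~ length * trial + (1 | participant) + (1 | item), with trial standardized, short coded −0.5 and long +0.5. Unless the length interval excludes a meaningful gap, she should first try twelve-word controls collected alongside the claims.

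**3. A classmate asks, "But can she count on that fixing it?"**

No. The remedy is untried, and the Czech gap might partly reflect cohorts or setups. Still, it equalizes both length and testing period, so she should adopt it unless the pilot clears her short controls for concurrent use.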